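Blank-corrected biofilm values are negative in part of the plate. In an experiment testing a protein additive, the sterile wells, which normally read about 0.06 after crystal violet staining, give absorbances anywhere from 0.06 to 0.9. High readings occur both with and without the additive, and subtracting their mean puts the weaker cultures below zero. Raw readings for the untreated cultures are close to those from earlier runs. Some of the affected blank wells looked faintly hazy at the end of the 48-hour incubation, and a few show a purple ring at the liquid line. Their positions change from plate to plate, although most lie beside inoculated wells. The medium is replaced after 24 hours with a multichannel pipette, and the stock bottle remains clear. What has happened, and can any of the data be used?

Your blanks were almost certainly contaminated from neighbouring cultures, probably during the medium change. Haze and rings indicate growth, and the clear stock points to handling.

- Confirm by streaking hazy blanks onto agar before staining your next plate.
- Recalculate using clear, ring-free blanks from each plate, or provisionally your historical 0.06. Check that clean additive blanks also read low.
- Treat the results as preliminary and report the changed correction. Single-strain plates may be salvageable, but repeat those holding several strains and any key additive comparisons, since culture wells may also have received carryover.
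- Next time, feed blanks first, use fresh tips for every transfer, pipette slowly and leave an empty column beside the blanks. Feed a separate sterile plate too, as growth there implicates the reservoir or pipette.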